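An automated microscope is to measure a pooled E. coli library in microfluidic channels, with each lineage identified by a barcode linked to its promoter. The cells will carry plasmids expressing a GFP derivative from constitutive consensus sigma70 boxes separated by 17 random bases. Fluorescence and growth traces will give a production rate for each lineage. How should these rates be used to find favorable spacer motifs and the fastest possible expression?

Consensus boxes at 17 bp spacing make these promoters near-optimal, and they are active during cloning, well before imaging. With mVenus on p15A, this design yields mostly clones carrying the extended −10 motif. Other copy numbers need checking.

Write a motif's odds among recovered clones as its odds in the input DNA multiplied by a relative recovery factor. Now divide its odds in bright lineages by its odds in dim ones. Any recovery factor common to both cancels, so even perfect imaging can't reveal a shared skew that way. Weaker translation can't be trusted to remove it.

Seeing that factor requires outside references. The same pool cloned without boxes captures synthesis and cloning bias, and a 15 bp spacer library shows recovery with a suboptimal promoter. Transform all three with equal DNA and the same competent cells, count colonies, and compare motif frequencies by position among them and against chance.

If yields and composition agree, analyze the traces normally. If the near-optimal library alone is skewed, treat its lineages as selected and present the fastest rate as a lower bound.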